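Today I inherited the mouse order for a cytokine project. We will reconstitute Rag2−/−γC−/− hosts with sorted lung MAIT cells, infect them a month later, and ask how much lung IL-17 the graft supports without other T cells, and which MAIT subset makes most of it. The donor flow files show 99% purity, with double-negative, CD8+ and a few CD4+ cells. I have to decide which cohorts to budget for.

The order depends on whether one cohort can answer both questions. Sorting will leave conventional T cells that multiply and could supply IL-17, so I need anti-CD4 and anti-CD8. It is tempting to assume that treated mice will hold only double-negative cells, and to buy a full untreated cohort for the subset work.

That would waste mice and bring the contamination back. Brief, early treatment removes conventional T cells but leaves the expanded MAIT population close to its usual frequency and composition. One treated cohort should serve both aims.

Each host gets 10^5 cells intravenously, then 0.1 mg of each antibody intraperitoneally on days 2 and 5 only. Our month exceeds the required two-week wait. Both coreceptors stay in my panel, and antibody-only hosts provide the IL-17 baseline.

Preservation rests on thin evidence, so I will fund a small pilot with and without treatment, checking contaminants, absolute counts and subsets against the input, and excluding antibody masking. The yield of the rarest subset will guide the final order.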